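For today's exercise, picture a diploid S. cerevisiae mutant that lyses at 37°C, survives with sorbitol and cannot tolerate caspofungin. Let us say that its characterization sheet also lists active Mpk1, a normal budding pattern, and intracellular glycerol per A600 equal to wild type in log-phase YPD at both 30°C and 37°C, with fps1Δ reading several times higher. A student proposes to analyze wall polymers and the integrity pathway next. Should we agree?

We should. Recall that these symptoms mislead us when cells hoard glycerol, as rgc1Δ rgc2Δ diploids do. There, shutting off glycerol synthesis relieves them. But look at our sheet. Glycerol is normal at both temperatures, and the high fps1Δ value shows that the assay would detect an excess. That question is answered, and we have no reason to construct GPD deletions. A defect in the wall or in its signaling is the right lead, so we tell the student to measure glucan, mannan and chitin and to work through the pathway.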